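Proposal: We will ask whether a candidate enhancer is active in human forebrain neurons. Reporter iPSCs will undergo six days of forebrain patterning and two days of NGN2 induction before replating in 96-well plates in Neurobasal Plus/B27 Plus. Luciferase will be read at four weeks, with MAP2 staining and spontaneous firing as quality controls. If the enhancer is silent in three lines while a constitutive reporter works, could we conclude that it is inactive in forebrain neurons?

Review: The inference rests on an identity that is assigned early and never checked after a change of environment. Newly specified cells can be respecified by what they are fed, and controls that any neuron would pass cannot detect this.

The change in question is the transfer into Plus directly after induction. At that age it moves NGN2 neurons toward a posterior programme, increasing HOXA1 and reducing TBR1, and prior patterning does not protect them. Retinoids are a plausible but unconfirmed cause. An enhancer that needs forebrain transcription factors could therefore be silent because those factors are depleted, while MAP2, firing and the constitutive reporter all look satisfactory. A real forebrain enhancer would be written off, so the proposed conclusion would not follow.

Please retain the patterning before doxycycline, and revise the first week after replating to use standard Neurobasal with retinoid-free B27. Plus can begin on day seven, when it has little effect on expression. Add an identity test for each line at two weeks, looking for FOXG1 and TBR1 in roughly four cells out of five, with low HOXA1 and PRPH. Do not substitute CUX1/2 or BRN2, which unpatterned NGN2 neurons also express. Interpret a silent reporter only in cultures that pass.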